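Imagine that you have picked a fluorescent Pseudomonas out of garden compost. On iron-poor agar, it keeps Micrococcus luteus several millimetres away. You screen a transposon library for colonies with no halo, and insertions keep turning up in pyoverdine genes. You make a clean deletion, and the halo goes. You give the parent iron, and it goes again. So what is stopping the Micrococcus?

Such results arise whenever the inhibitor depends on the pyoverdine pathway. It may be pyoverdine, or another product lost along with it. Iron switches off that very pathway, so you have asked one question twice. We don't know how often this misleads, so check. Put pure pyoverdine on the same lawn and agar, at the levels your colony makes, beside solvent and iron-loaded controls. Then look for mutants or media giving plenty of pyoverdine without inhibition, which would argue that it is insufficient. Name it only when realistic amounts reproduce the halo and activity follows it through purification.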